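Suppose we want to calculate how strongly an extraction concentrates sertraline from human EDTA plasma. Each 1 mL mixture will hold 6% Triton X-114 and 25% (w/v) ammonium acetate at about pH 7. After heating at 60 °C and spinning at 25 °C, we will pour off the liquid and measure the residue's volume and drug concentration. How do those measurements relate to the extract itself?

Let S be the volume of the surfactant-rich phase and A the aqueous volume left after pouring. We measure S + A. If the aqueous liquid holds little drug, the measured concentration is the true one multiplied by S/(S + A).

Ordinarily the surfactant lies at the bottom and A is nearly zero. At 25% salt, however, it can lie between two aqueous layers, and the lower one survives decanting. Since S is about 100 µL, a supposed A of 25 µL lowers the concentration by a fifth.

We therefore need a small A. Using 10% ammonium acetate achieves that by giving two layers, with only a little less average antidepressant recovery than 20% gives.

Could we instead keep the high salt and draw off the bottom layer with a microsyringe? My best guess is that this would help. If high salt is essential, count the layers in spiked plasma and compare volume, recovery and matrix effect with and without withdrawal, beside a 10% tube.

Nothing here demands 25%, so use 100 mg of salt per millilitre and decant.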